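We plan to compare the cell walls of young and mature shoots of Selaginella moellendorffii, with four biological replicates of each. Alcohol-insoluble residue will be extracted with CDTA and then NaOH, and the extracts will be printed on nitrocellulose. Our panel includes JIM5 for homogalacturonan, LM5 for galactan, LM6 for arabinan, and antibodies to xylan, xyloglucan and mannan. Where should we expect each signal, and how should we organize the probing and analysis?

We expect almost all the hemicellulose signal in NaOH. In this species, the three pectin signals can also come mainly from that extract, and JIM5 still binds there even though alkali removes methyl esters. Assigning the pectin antibodies to CDTA alone could therefore leave us comparing shoot ages on a small part of their signal.

The work will proceed as follows.

1. We will extract 10 mg of residue per replicate with 50 mM CDTA at pH 7.5, followed by 4 M NaOH containing 0.1% v/v NaBH4. We will save the final pellet and some unextracted material.

2. We will probe both extracts with JIM5, LM5 and LM6. This step matters most and justifies the extra antibody.

3. We will try LM19, which recognizes unesterified homogalacturonan, alongside JIM5 on the NaOH extracts to check for missed homogalacturonan. If only LM19 binds, we will use it for that extract.

4. We will restrict the hemicellulose antibodies to NaOH, since CDTA contributes very little of their signal in this species.

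5. We will compare shoot ages for each antibody and extract, using unsaturated spots and expressing signals per equal starting mass.

6. We will verify surprising signals by pretreating replicate arrays with increasing doses of an enzyme specific to the polymer, alongside buffer controls. Progressive loss of binding with the enzyme will support the assignment.

7. Before describing either age as low in pectin, we will measure galacturonic acid in the starting material, both extracts and the pellet. Spikemoss walls can retain most of their pectic sugars even after 24 hours in each solvent, so strong NaOH spots do not establish good recovery.

We will order enough of each pectin antibody for both extracts and report any age effect as a difference in extractable epitopes.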